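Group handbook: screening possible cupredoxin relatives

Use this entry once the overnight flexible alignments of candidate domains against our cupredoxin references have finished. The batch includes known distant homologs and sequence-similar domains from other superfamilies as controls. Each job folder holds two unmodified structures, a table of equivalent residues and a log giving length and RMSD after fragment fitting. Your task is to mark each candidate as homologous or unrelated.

Most newcomers sort by the logged RMSD. However, fitting fragments separately also pulls decoys into close agreement, even with bends restricted.

1. Keep the residue table, because flexibility helps find distant equivalences.
2. Superpose the unmodified structures once, using all N matched Cα pairs, so that wrongly arranged fragments stay apart.
3. Record this RMSD without pruning outliers, since those mismatches expose decoys.
4. Accept low values of RMSD − mN, which credits longer matches. Set m and the cutoff on the controls to remove the most decoys at your required sensitivity.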